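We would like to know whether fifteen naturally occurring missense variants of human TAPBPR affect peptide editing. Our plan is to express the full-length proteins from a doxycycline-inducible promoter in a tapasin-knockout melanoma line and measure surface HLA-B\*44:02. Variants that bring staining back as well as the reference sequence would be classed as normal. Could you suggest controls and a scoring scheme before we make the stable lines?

Hold off on the fifteen lines, because normal rescue by a full-length variant may not mean normal editing. In tapasin-knockout Expi293F cells, overexpressed intracellular TAPBPR restores HLA-A\*02:01 even with the TN6 mutation, which disrupts binding to folded MHC-I. The remedy there is to attach the luminal domain to the HLA-G transmembrane domain, after which wild type rescues and TN6 does not. Your cells, allotype and expression system all differ, so you need to check that this separation carries over.

1. Make wild-type and TN6 versions of the HLA-G chimera, plus an empty-vector control, in your inducible system.
2. Titrate doxycycline and measure surface HLA-B\*44:02 by flow cytometry. Transient assays are read at 24 hours, which is a reasonable first time point after induction. Measure total and surface TAPBPR as well.
3. Require wild type to rescue while TN6 stays near vector at matched expression. This is the deciding step. The wild-type chimera does not rescue every allotype, HLA-A\*01:01 being one exception, and a flat result would not prove that it cannot edit.
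4. Once the controls separate, build the fifteen variants as chimeras. Score each as (variant − vector)/(wild type − vector), and flag poorly expressed ones instead of calling them inactive.
5. Confirm your classifications with purified ectodomains. Load your allotype with a moderately stable placeholder peptide that shows little spontaneous exchange, add fluorescent peptide, and track polarization. TN6 remains a suitable negative control for binding to folded MHC-I in vitro.
6. Obtain an apparent rate from a single-exponential fit at each TAPBPR concentration, and compare the slopes of rate against concentration.

Full-length constructs compared with empty vector can still tell you whether each variant restores surface MHC-I. For your editing question, make the three control lines first, and classify variants by purified-protein exchange until those lines pass step 3.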